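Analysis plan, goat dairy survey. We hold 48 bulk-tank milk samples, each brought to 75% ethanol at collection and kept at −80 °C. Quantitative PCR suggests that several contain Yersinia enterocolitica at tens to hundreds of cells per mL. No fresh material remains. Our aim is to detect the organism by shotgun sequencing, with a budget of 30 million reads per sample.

Preparation will begin with HostZERO host depletion, because total extraction would yield mostly goat reads. Ethanol storage does not preclude this step, as enough bacterial DNA can stay protected from the nuclease. We will pellet 4 mL at 16,000 × g, remove all supernatant, resuspend in 200 µL of PBS, and deplete before bead beating.

Since ethanol tolerance is unconfirmed for Yersinia, we will first process unspiked milk and milk spiked before preservation, each with and without depletion. We will retain depletion if target reads per million rise and clearly exceed background. Any Pseudomonadaceae gain will be checked against sequenced kit blanks.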